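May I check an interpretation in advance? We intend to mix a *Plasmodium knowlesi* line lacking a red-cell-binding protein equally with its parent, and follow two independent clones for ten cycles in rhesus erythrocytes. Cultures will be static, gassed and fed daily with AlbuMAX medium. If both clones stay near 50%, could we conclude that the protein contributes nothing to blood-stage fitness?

Your clones repeat the genetic change, but they meet identical conditions. Agreement between them cannot tell you whether a function that is spare in that setting becomes valuable in another.

Your feed could matter in this way. Deleting the *P. falciparum* binding protein EBA-140 appears almost harmless with AlbuMAX and very costly with human serum. The effect is unexplained and thinly documented, and may not extend to your species, but it would make "contributes nothing" a serious underestimate.

You could claim only that no cost was detected in AlbuMAX. To go further, run a simultaneous arm with about 10% non-immune serum compatible with your rhesus cells, after checking that it supports the parent. Keep the base and blood identical, and give every line two cycles in its assigned medium before mixing. Report the costs separately, and even if both are negligible, confine the claim to those two media.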